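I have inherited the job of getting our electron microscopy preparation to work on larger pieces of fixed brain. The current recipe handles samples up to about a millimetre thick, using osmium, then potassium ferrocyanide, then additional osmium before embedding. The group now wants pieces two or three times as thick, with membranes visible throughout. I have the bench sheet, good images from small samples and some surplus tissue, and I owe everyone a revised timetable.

Above all, I must give the ferrocyanide bath its own timing and judge it from electron micrographs of both edge and core. It can pull deposited osmium out of the tissue, working from the surface. Our short incubation could leave a gradient in thicker pieces, while a very long one at room temperature could make them crumble. I therefore cannot simply reuse the square-law multiplier that serves for osmium.

Nor can I trust a single safe limit. Some groups run into damage past roughly 12 hours, though 17–22 hours followed by another osmication can serve 2 mm brain well. When damage begins is poorly documented.

If a validated protocol matches our samples, I will adopt it whole. If not, I will verify that osmium reaches the centre, then try 1.5, 6, 12, 18 and 24 hours in buffered 2.5% ferrocyanide at room temperature, leaving subsequent steps identical. I will read faded rims or vessel surroundings as probable overexposure, and dull cores as underexposure. The shortest time with adequate contrast throughout goes on my timetable.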